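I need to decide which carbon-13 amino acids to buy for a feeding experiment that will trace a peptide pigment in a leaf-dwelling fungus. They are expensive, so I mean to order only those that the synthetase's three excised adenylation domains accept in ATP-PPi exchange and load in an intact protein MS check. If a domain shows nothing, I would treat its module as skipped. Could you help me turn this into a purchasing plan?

Treating a silent module as skipped could leave a real precursor off your order, because a working domain can give no exchange signal. Rescreen it by hydroxylamine trapping, which does not depend on the reverse reaction.

At pH 8.0, mix 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme with 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM unlabelled substrate. Following 16 h at 30 °C, add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. Clear at 17,000g for 5 min and read 200 µL at 540 nm against blanks. Rerun negatives with a known active domain, and reconsider construct and panel if it alone responds.

Excess substrate makes one fungal glycine module attach several residues, concealing the single shift, so check loading twice. Give 100 µM holo protein, including its carrier, two equivalents each of amino acid and ATP for 10 min at 25 °C with magnesium. Separately, use 1 mM amino acid and 5 mM ATP to expose chain building.

Buy each amino acid that passes either screen and adds its mass minus water, once or repeatedly.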